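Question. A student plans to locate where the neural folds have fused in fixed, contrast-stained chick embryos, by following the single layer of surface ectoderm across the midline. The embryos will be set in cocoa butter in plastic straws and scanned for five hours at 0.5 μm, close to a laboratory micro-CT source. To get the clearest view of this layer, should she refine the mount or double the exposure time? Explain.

Model answer. Her plan keeps a fragile object near a source of heat throughout a slow measurement. Collecting for longer reduces noise, but improves detail only if the object holds its shape. Where the apparatus warms the sample, extra time is also extra opportunity for distortion, which software cannot reverse.

The ectoderm is the vulnerable part here. Single-cell layers can soften in outline or collapse during submicron scans, probably because of radiant heat. A thin bridge across the midline could therefore fade, and a fused region be scored as open. Ten hours might make this worse.

She should refine the mount, by covering the straw at the embryo's level with a few close-fitting layers of reflective Mylar. This reflects heat but passes most X-rays, although the evidence for its benefit is only qualitative. The cocoa butter needs no replacement, because its crystals leave an even background at this scale. She should secure the film outside the imaged region, confirm that it rotates freely, and let it equilibrate. If projections taken at one angle several minutes apart still show movement, she should add layers or move farther from the source.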